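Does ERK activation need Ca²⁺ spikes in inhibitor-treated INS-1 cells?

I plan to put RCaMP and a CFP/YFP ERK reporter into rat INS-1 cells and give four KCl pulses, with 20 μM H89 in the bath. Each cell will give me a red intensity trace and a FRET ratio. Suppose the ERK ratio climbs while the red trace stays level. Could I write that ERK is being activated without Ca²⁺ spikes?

A red trace arises when Ca²⁺ binds enough RCaMP to brighten it above the noise, so spikes can occur without registering. In KCl-pulsed MIN6 cells, H89 flattens RCaMP while the high-affinity indicator YC-Nano50 goes on showing spikes.

For INS-1, first compare identical pulses with and without H89. If the drug flattens the trace, co-express YC-Nano50 and RCaMP in parallel cells. Leave out the ERK reporter, since YC-Nano50 also uses CFP and YFP. Pulse these cells just like your reporter cells, with and without H89, adding the drug beforehand and replacing it after every wash. Both indicators should follow the drug-free pulses.

Score a spike whenever YC-Nano50 rises with a pulse, falls again, and exceeds its response to a buffer-only exchange. If both indicators are silent under H89, confirm that YC-Nano50 is not saturated at rest, then report no detectable spikes. If YC-Nano50 alone responds, drop your proposed sentence and write that spikes persist in parallel cells, without stating their size.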